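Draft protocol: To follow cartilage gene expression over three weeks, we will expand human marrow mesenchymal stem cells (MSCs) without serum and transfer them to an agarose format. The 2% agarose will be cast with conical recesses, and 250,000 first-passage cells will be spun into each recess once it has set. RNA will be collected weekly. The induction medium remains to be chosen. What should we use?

Comments: A new culture format raises the question of whether the old medium will still suffice. When these MSCs are dispersed through agarose, serum-free pellet medium can let them die unless 5% defined expansion medium is retained, perhaps because they lose contact and anchorage.

That problem arises when cells are embedded apart from one another. Here the gel is solid before they arrive, and centrifugation packs them together. Each recess holds an ordinary pellet, with agarose serving as the tube wall, so ordinary pellet medium is appropriate.

1. Prepare the usual serum-free chondrogenic medium, including 1% insulin-transferrin-selenium, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Remove the expansion medium, resuspend the cells in induction medium and spin them down.
3. Feed as for pellets and harvest weekly.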